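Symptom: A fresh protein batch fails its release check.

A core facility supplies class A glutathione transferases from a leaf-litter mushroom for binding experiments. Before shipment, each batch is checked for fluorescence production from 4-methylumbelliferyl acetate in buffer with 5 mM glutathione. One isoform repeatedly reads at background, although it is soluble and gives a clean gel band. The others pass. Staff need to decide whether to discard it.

Repeat the check without glutathione before rejecting the batch. Fungal enzymes of this class can split the ester slowly by themselves. Glutathione raises the rate for certain isoforms but pushes others below detection, so a check that always includes it can fail sound protein.

Procedure: Combine 2 µM enzyme with 200 µM ester in 30 mM Tris-HCl, pH 8.0. Run the 5 mM glutathione version alongside, and pair each version with a blank lacking only enzyme. Follow fluorescence for 60 minutes (355 nm excitation, 460 nm emission). Without glutathione, expect only a few to a few tens of micromolar product.

Interpretation: A clear excess over the paired blank in either version shows activity. If only the glutathione-free version works, titrate glutathione to tell true suppression from a small signal buried in higher background. Verify more than one turnover per enzyme, and assay a mock preparation for contaminating esterase.

Follow-up: Advise recipients to measure binding through inhibition of the glutathione-free reaction. This behaviour is known from very few fungi, so establish both responses for every new isoform. Other classes may require glutathione.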